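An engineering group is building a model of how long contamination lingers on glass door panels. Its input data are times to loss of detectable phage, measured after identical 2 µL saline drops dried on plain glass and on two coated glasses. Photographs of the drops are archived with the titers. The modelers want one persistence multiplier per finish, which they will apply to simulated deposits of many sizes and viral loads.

A transferable multiplier must separate the finish from the deposit. A drop carrying N infectious units wets an area A, leaving density D = N/A, and denser deposits stay infectious longer. Over a limited range, approximate survival as T = kDᵇ, where k belongs to the finish.

For equal drops on finishes 1 and 2, N cancels:

T₁/T₂ = (k₁/k₂)(A₂/A₁)ᵇ.

The raw ratio thus contains a spreading factor. With b around 0.7, a rough guide for glass, a fivefold footprint difference produces about a threefold survival difference even when k₁ = k₂. A model that also simulates spreading would count it twice.

One density per finish cannot separate k from b, so the photographs alone are insufficient. Use them to set concentration = D × A / drop volume, and rerun every finish at a common D and at D/10. Then fit

log T = log k + b log D.

If the slopes agree, supply b and the ratios of k. Otherwise, supply separate curves. Report doses and drying times, since k may still include drying effects, and do not assume these values hold for soiled panels.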